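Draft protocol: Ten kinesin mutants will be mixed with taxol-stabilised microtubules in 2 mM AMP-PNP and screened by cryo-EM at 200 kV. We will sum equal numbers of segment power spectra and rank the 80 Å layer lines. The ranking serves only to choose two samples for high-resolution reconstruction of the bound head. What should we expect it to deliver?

Comments: This score demands regularity in addition to binding, and a test with two demands rejects candidates that meet only one. A mutant that coats microtubules fully but wobbles will rank low, which would mislead a survey of coverage.

Here, however, a low rank costs nothing that you want. High-resolution averaging itself needs heads that are both numerous and consistently placed, so sparse and mobile samples are both poor choices. Expect the ranking to favour the most promising specimens, and proceed.

1. Image all ten under matched conditions.
2. Sum the spectra and rank the lines as drafted.
3. Collect full datasets from the strongest two.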